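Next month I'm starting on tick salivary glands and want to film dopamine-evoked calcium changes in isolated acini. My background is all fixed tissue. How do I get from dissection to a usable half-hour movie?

I'd load small gland fragments with a calcium dye, stick them to glass and image under gentle perfusion. Acini left on a short length of duct suffer less damage and are easier to anchor. Partially fed females are a convenient start, but keep the feeding stage consistent.

Dissect in cool, HEPES-buffered tick saline containing calcium, without puncturing the gut. Try 5 µM Cal-520 AM or Fluo-4 AM with 0.02% Pluronic for 45 to 60 minutes at room temperature in the dark, then wash for 20 minutes. If the dye leaks out, add 1 mM probenecid. Mount on Cell-Tak or poly-L-lysine in protein-free saline.

Using a 20× objective, take one 50 to 100 ms exposure every two seconds, with 2×2 binning and much dimmer light than you'd use for fixed tissue. Perfuse at about 1 ml/min, recording five minutes of baseline, three of 1 µM dopamine and the rest as washout. Make the dopamine fresh because it oxidises, and finish with 5 µM ionomycin to confirm that the dye responds.

Expect movement, because dopamine makes acini swell and contract, which can mimic calcium changes. Take interleaved brightfield frames to spot this, and switch to ratiometric Fura-2 if it dominates and you have UV optics. Spend your first session filming saline alone for thirty minutes, including a solution switch, to sort out bleaching and drift.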